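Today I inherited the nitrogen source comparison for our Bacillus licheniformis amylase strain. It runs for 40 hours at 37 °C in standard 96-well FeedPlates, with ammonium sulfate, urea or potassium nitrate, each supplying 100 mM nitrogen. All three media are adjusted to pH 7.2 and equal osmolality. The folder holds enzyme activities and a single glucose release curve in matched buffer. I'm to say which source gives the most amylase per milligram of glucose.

Each well gets its carbon when water moves into the silicone and dissolved glucose comes back out, so equal osmolality looks like a promise of equal feed. But this matrix delivers only about half as much measurable glucose once ammonium reaches 20 mM or so. Urea and potassium nitrate don't cause that drop. If I divide everything by the buffer curve, I'll credit the ammonium wells with roughly twice their glucose and make them look unfairly inefficient.

So I need three calibrations, one per medium, without bacteria and in these same plates. I'll sacrifice triplicate wells at intervals through hour 40 and track evaporation by weight. For each medium I'll fit m = v × t + m0, with v the rate and m0 the early burst, leaving out any points where the curve saturates. Each activity then gets its own denominator.

The missing glucose may have reacted with ammonia, and I don't know whether cells can eat the products, so I'll report yields per measurable glucose. I should also flag that these cultures differed in carbon feed as well as nitrogen source.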